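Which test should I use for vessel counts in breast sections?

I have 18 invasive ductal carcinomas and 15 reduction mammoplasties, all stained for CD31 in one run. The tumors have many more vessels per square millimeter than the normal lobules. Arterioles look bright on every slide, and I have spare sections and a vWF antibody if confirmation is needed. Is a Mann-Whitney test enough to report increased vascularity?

Check the normal counts before choosing a test. Most lobular capillaries can be CD36-positive yet invisible with CD31 or vWF, while carcinoma vessels generally show CD31 and little CD36. Part of your increase could therefore reflect better detection in tumors. Bright arterioles cannot rule that out, and vWF would miss much the same capillaries.

Use the spare sections to stain both groups for CD36 and CD31 in separate channels, with vimentin to help reject CD31-positive plasma cells. Set thresholds from no-primary controls and titrate CD31 on lobular capillaries. Choose fields anatomically, keeping intralobular, interlobular, and tumor stroma apart.

Discard adipocytes by shape. Confirm that a sample of CD36-only structures has single-file red cells, laminin sheaths, and continuity with CD31-positive vessels. Then count every vessel carrying either marker once, together with its pericytes, and divide by area. Run your test on those densities, using one value per patient for each comparison.

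Not every laboratory sees this pattern, so calculate the CD36-only share in each group to learn how much your original stain missed.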